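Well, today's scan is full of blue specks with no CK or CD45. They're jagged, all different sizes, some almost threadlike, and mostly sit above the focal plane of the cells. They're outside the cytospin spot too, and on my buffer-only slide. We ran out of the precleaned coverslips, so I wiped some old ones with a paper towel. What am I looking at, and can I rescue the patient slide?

That's almost certainly paper towel lint, whose optical brighteners glow blue in the DAPI channel. It's on the coverslip, so the slide should be recoverable.

Save your scan, then gently clean the top with lens tissue and 70% ethanol. If the specks remain, they're underneath. For aqueous mountant, remove any sealant and soak the slide upright in PBS in the dark until the coverslip slides off. Allow 15 to 30 minutes, or possibly overnight for hardset, and don't pry. Rinse, remount with an ethanol-rinsed, air-dried coverslip, and compare cell counts. Practice on the buffer-only slide first, and try fresh mountant if specks persist.

If you can't risk losing cells, leave it mounted, refocus on the nuclei, and exclude the lint by shape, checking candidates by eye.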